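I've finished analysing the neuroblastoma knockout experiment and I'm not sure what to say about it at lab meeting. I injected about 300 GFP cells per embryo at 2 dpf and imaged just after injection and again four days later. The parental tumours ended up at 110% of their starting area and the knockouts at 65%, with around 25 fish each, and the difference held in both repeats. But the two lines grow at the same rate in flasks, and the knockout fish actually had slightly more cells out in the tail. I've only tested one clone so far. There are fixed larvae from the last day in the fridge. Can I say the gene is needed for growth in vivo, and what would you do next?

Not yet. I'd say, "One knockout clone gave smaller grafts than parental cells in two experiments, despite normal growth in culture." Your controls ended near their starting size and the knockouts below it, so this could be poorer survival or retention rather than a need for growth. Show individual fish, coloured by repeat.

The biggest gap is the single clone, because clones can engraft differently regardless of the edit. Test two more verified clones or a fresh knockout pool against non-targeting controls handled identically. Restoring the gene in your existing clone would be the strongest evidence.

Meanwhile, stain the fixed larvae for GFP with cleaved caspase-3 or phospho-histone H3, plus DAPI, using about ten per group for each marker. Score positive cells as a fraction of tumour cells, and count nuclei, since tighter packing also reduces area. Move the larvae into PBS if they're still in fixative. Little apoptosis on the last day won't exclude an earlier wave, so next time image daily and fix some at 24 and 48 hours.

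Daily images also matter because some grafts grow and then drop at 5 to 6 dpf, probably through host rejection. If yours peak, compare growth and later loss separately. If they stay flat and you're injecting the yolk, try the perivitelline space alongside it. Both effects vary between labs and lines, so check with your parental cells.

I wouldn't call the tail cells increased metastasis. Check your first images for cells injected straight into the circulation, and whether the excess could account for much of the lost mass. If fresh knockouts behave like controls and restoring the gene changes nothing, treat this as a clonal effect.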